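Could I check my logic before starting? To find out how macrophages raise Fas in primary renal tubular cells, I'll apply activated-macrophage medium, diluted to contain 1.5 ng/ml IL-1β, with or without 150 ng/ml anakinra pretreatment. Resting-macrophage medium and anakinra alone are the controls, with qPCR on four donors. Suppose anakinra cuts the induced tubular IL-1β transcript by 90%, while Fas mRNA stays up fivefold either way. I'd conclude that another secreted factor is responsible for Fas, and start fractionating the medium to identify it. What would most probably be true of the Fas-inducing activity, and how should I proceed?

The conclusion requires anakinra to have reduced IL-1 signalling below the level that Fas needs. The 90% fall in IL-1β transcript shows that the drug works, and the anakinra-only control covers any induction by the drug or its formulation. Four donors should be adequate to recognize a consistent fivefold response.

However, anakinra is competitive, and cells can respond with very few IL-1 receptors occupied. The two proteins have similar masses, so this dose is only a hundredfold molar excess, which could leave a signal equivalent to tens of picograms of IL-1β per millilitre. That is often biologically active, and a tenth of the transcript response does remain. If Fas saturates at a low dose while IL-1β autoinduction needs more, one cytokine would produce exactly the proposed result.

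The medium may also carry whatever activated the macrophages. Interferon gamma or LPS could raise Fas directly, and resting medium would not control for either, although washing before collection would make this risk small. Secreted TNF is another credible cause. Still, the result requires none of these, whereas IL-1β is known to be present at a potent concentration and can induce Fas.

The leading single candidate is therefore still IL-1β, acting through incompletely blocked receptors. This is a tentative preference over TNF, but it is quite certain that the experiment would not exclude IL-1β, and fractionation could simply rediscover it.

Before fractionating, immunodeplete IL-1β, verify its removal, and add it back over a range from about 1 pg/ml to 1.5 ng/ml, measuring both transcripts. Include medium taken through the activation procedure without macrophages. Loss of Fas induction on depletion, with restoration at low doses, would identify IL-1β. A search for another factor becomes justified only if the activity survives depletion and is absent from the cell-free preparation.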